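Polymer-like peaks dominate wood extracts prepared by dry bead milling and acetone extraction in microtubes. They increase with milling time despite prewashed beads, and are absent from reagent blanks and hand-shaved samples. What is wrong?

Most likely the beads are scratching the microtubes, and acetone is extracting oligomers and additives from the damaged plastic. That fits the increase with milling time, and neither reagent blanks nor shaved samples experience that wear. Transfer the dry powder, without beads, to a clean, tared glass vial with a PTFE-lined cap before adding acetone. Don't scrape or rinse the milling tube, and normalize to the mass transferred to correct for lost powder.

To confirm this before repeating the batch:

1. Mill beads in an empty tube for your usual time, then extract normally. Matching peaks implicate the tube or its seal. Adding furnace-baked sand to a second tube gives a harsher test. Compare with a milled blank taken through a mock transfer.
2. Grind the same wood without plastic, using a jar or mortar, to similar fineness. If the peaks persist and the milled blanks are clean, you are probably releasing wood oligomers or a treatment such as PEG or glue. Sample untreated interior wood, or separate the oligomers by SPE.
3. Check the repeat spacing. A gap of 42.047 suggests polypropylene, 74.019 silicone from a seal, 44.026 PEG, and 162.053 or 132.042 wood sugars.

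To limit wear, start from thin shavings and use fewer beads and short, cooled bursts. Even reinforced tubes need the transfer. Debris may follow the powder, so check the new wood extracts too, and mill in steel or zirconia jars if plastic peaks remain. Otherwise, hand shaving with a longer extraction is a sound fallback. Prepare affected samples again from unmilled wood, because blank subtraction cannot correct ion suppression.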